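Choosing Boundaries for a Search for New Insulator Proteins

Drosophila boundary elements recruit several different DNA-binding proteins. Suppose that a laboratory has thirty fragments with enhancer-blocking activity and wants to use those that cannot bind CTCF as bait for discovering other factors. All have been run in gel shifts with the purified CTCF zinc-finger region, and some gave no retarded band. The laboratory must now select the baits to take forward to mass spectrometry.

The selection is only as reliable as the negative calls. Because the eleven fingers alone can overlook sites bound by intact fly CTCF, an unshifted fragment may still be an ordinary CTCF target. Before choosing baits, rescreen with full-length GST-CTCF, which is active when produced in E. coli. Keep only fragments that remain unshifted over a titration that shifts an established site. Fragments that now shift, with clean GST-only and unrelated-probe controls, belong among the CTCF binders. No general miss rate is known, so only retesting can show how much the shortlist will change.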